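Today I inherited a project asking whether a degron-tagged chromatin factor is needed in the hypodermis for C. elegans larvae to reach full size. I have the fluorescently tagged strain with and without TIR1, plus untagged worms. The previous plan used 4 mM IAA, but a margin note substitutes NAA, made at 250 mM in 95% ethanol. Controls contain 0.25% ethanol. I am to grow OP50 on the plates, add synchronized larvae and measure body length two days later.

Body length depends on food, so the lawns need to be comparable. IAA reduces bacterial growth at 4 mM, and I should not expect the margin note to solve that. Both free acids from ethanol stocks can support poorer lawns than the potassium salt, K-NAA, in water. Short worms might simply be underfed.

First, I will plan a body-length pilot on both K-NAA and IAA, each with solvent and untagged controls. This matters most if the effect looks weak or absent. The two can give different phenotypes for unexplained reasons, and neither is reliably better, so a healthy lawn alone cannot decide my choice.

Second, I will dissolve K-NAA in water at 250 mM and keep it at 4°C. It goes into agar cooled to about 50°C, at 4 mL per liter for 1 mM or 16 mL for 4 mM. Its control is plain agar.

Third, I will begin at 1 mM and image my target at 0, 30, 60 and 120 minutes. Only inadequate depletion would justify going higher.

Fourth, I need to correct the ethanol control. The final percentage is the stock percentage times final auxin concentration divided by stock concentration. With IAA at 250 mM in 95% ethanol, that is 0.38% at 1 mM and 1.52% at 4 mM. The inherited control supplies only a sixth of the higher amount.

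Fifth, I will seed plain, ethanol-only and auxin plates identically and inspect them before adding larvae. The lawn evidence is thin and qualitative, so I will include K-NAA with matched ethanol to separate solvent from form. Unequal lawns mean lowering the dose, using K-NAA or supplying equal amounts of concentrated bacteria.

Finally, I will divide background-subtracted hypodermal fluorescence by the untreated mean, avoiding the autofluorescent gut. I will also compare untreated worms with and without TIR1, since the receptor alone can remove a substantial share of some targets.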